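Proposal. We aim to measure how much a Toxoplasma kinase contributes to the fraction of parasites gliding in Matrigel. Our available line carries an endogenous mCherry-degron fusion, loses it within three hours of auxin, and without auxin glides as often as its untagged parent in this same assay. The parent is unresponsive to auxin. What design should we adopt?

Review. Incomplete depletion would be the obvious objection, but the fusion clears within three hours. One also notices a sizeable attachment on the protein under study, which can hamper normal contacts. Fluorescent degrons sometimes lower gliding so far, probably through their bulk, that removing the protein changes nothing further.

Such masking needs a depressed starting level. This line starts at the parent's level, in the very assay proposed, so the full drop remains available to measure.

Use the mCherry line as it is. Split each culture between auxin and vehicle for three hours, track in Matrigel, and score the fraction moving in at least three biological replicates. Report the depletion effect as one minus the ratio of induced to vehicle values.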